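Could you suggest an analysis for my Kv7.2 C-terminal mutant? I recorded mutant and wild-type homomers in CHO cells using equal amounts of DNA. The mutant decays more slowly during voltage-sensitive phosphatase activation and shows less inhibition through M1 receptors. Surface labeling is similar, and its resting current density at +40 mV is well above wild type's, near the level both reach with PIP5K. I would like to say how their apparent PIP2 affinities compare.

Compare decay half-times and percent inhibition across cells, with confidence intervals, and read the mutant's resistance as higher apparent PIP2 affinity.

That reading can fail when a resistant mutant has a small basal current that PIP5K restores, which suggests it actually needs more lipid. Yours already carries a large current at normal surface expression and gains little from extra PIP2, so the usual interpretation holds.

Plot the absolute densities beside the depletion results and write it up. Keep the word "apparent", since whole-cell recordings cannot separate binding from gating.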